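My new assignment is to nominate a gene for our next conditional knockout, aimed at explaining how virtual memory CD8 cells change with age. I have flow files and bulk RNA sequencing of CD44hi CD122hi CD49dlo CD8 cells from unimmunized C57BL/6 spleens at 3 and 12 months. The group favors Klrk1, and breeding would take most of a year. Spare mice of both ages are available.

The sort had no Ly49 marker. That means these libraries mix virtual memory cells with Ly49+ CD8 regulatory T cells, and our older group sits right at the regulatory peak. Those cells also raise NK receptor genes, including Klrk1, as they age. A change in their share or their expression could send us after a gene in the wrong cell type. The existing data describe only the mixture, so I need a new sort before nominating anything.

1. I will stain both ages with the original panel plus clone 14B11 in a dedicated channel. Because purity matters here, I will add Ly49A and Ly49G2 to catch cells it misses.
2. I will gate live singlet CD3+ CD8β+ lymphocytes, then CD44hi, then CD122hi CD49dlo.
3. I will place the Ly49 boundary using naive CD8 cells as negatives and NK cells as positives, and collect both sides from each mouse.
4. I will record each animal's Ly49+ fraction, f, calculate virtual memory frequency as gate frequency × (1 − f), and convert both subsets to cells per spleen.
5. I will fix an aliquot and look for strong Helios enrichment among Ly49+ cells. Foxp3 would not identify them. Published findings are inconsistent, so I need this check in our own animals. Ly49+ Helios− cells remain unclassified, so I cannot call that tube pure.
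6. I will measure expression separately in each fraction and rank candidates by their age effect within Ly49− cells.

Klrk1 stays on the shortlist if it rises in the Ly49− cells. If it rises only in the Ly49+ cells, I will choose another gene. The eventual knockout will need the same split, because the populations can have different requirements. T-bet, for example, appears necessary only for the virtual memory cells, so surviving regulatory cells can conceal a real loss.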